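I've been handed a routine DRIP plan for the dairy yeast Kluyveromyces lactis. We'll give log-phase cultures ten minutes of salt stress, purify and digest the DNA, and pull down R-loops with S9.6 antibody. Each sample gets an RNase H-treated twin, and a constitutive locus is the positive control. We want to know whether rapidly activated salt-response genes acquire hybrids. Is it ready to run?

Most people would question the antibody's specificity, but the RNase H-treated twins cover that.

What bothers me is that nothing holds the targets together between the living cell and the antibody. Handling removes precarious components first, so a hardy control can pass while the thing I care about disappears. I remember that filtering concentrated baculovirus, a delivery vehicle, can largely spoil its protein delivery while barely touching gene delivery, probably by tearing the envelope that holds the protein.

Our constitutive locus could be as uninformative as that gene delivery test. If salt-induced hybrids unravel during purification, we'd report that they never formed.

In Saccharomyces cerevisiae, DRIP can come up empty at a newly induced heat shock gene with its control intact, probably because those hybrids need fixation to be captured. With another species and stress I can only suspect the same, but I want an R-ChIP arm before we start. We'll express FLAG-tagged RNase H1, add 1% formaldehyde to the cultures for 10 minutes before pelleting, quench with 0.27 M glycine, and immunoprecipitate from sonicated lysate. I'll look for a salt-dependent increase above both an intergenic site and salt-treated empty-vector cells. Wherever that appears, I won't accept a negative DRIP as absence.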